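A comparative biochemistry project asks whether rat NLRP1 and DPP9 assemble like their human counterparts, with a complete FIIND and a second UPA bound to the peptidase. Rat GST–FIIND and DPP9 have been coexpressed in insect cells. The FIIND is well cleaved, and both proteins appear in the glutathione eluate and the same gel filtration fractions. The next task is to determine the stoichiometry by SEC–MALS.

The design follows from how the human proteins produce such data.

First, autocleavage cuts the backbone but leaves ZU5 and UPA tightly folded together. Isolated FIIND therefore supplies too little free UPA for ternary assembly.

Second, FIIND binds DPP9 by itself, which suffices for copurification. That contact exchanges quickly, with a Kd near 3 µM.

Third, Kd = F × [empty sites]/[filled sites], where F is free FIIND, so occupancy is F/(Kd + F). Dilution to 0.5 µM leaves about 15% filled, and SEC–MALS sees essentially bare DPP9.

It follows that UPA needs its own construct. Coexpress SUMO–UPA with the other two, joining SUMO directly to the first residue after the autocleavage site (human 1213), so that cellular proteases expose the native N-terminus. Purify as before and reinject at 0.5–1 mg/ml. Fit the leading peak separately, expecting roughly 200 + 35 + 18 = 253 kDa, recalculated for the rat constructs.

Results differ between laboratories, and rodent FIIND may behave differently. Test the argument by measuring preparations with and without SUMO–UPA.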